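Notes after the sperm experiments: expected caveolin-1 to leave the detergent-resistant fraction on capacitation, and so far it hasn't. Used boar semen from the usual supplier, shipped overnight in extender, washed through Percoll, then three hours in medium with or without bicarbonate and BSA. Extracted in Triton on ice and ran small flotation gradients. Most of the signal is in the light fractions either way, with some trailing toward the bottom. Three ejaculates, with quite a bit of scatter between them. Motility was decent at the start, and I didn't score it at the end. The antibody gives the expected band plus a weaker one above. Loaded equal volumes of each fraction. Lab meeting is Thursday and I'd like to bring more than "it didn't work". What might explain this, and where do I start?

My best bet is that caveolin-1 isn't supposed to leave. In boar sperm, raft markers can stay detergent-resistant during capacitation while clustering towards the apical head. I can't claim that yet, though, because I haven't shown that my cells capacitated.

The other possibilities, likeliest first, are these:

- Capacitation was weak or uneven. Shipping and extender can blunt the response or partly capacitate the controls. I'll check that the medium has about 15 mM bicarbonate, 2 mM calcium and 3 mg/ml fatty-acid-free BSA, equilibrated at 38.5°C in 5% CO2. Controls need HEPES buffering and no CO2.
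- Too many cells died over three hours, masking the responders. I'll score motility and viability at both ends and add a one-hour sample.
- The gradients are hiding a small shift. Equal volumes are right, but saturated bands or too little detergent would favour "mostly light". I'll match sperm numbers per volume of Triton and check that a non-raft membrane protein is solubilised.
- The association weakens but still holds on ice. I don't know whether that applies to caveolin-1 in sperm. Once capacitation is confirmed, I'll extract control cells at several temperatures around 20°C, then compare both conditions at the one where it just begins to dissolve.

Before Thursday, I'll requantify unsaturated exposures as the percentage in the light fractions, plotting each ejaculate as a pair so that the scatter between them doesn't hide a trend. I'll use the expected band and track the upper one separately. If I have leftover whole lysate, I'll blot for phosphotyrosine, looking for an increase in p32.

If semen arrives in time, the quickest deciding test is merocyanine 540 with Yo-Pro-1 by flow cytometry, after 30 to 60 minutes in each medium. No rise in live, merocyanine-bright cells means fixing the incubation or trying fresher semen. A clear rise, backed by p32, makes retention believable, and I'll move to caveolin-1 immunofluorescence, with PNA to exclude acrosome-reacted cells.

For lab meeting, I can say that caveolin-1 stayed mostly resistant to cold Triton in three ejaculates, with or without bicarbonate and BSA, and that I'm now testing whether the cells capacitate and whether it relocates.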